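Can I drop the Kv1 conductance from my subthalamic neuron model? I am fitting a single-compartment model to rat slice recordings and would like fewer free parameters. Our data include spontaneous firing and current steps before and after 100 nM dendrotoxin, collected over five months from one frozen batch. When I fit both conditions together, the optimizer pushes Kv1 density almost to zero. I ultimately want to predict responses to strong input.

Keep it for now. Your fit assumes that the toxin removed the conductance, but the difference between conditions reflects only the conductance present multiplied by the fraction blocked. Scarce channels and weak toxin can therefore give the same answer. Dendrotoxin may fade within weeks even in properly made frozen aliquots, and fitting more cells from that batch cannot separate the explanations.

1. Work out the stock's age at every recording and plot effect size against it. A downward trend suggests lost potency. A flat line says little if all recordings used old stock.
2. Test remaining aliquots through the original perfusion system on a known responder, such as large deep cerebellar nuclear neurons. This is the decisive step. Expect threshold to fall about 1.5 to 4 mV and spontaneous rate to rise about 15 to 20 percent.
3. If the batch works, that supports your earlier data. If it fails or is gone, collect new fitting targets with fresh, verified toxin, finishing within about four weeks. Failure today cannot date the loss.
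4. Check how the targets were measured. Fast synaptic transmission should be blocked, because the toxin also affects release. Take spontaneous rate at zero current, but compare spikes with interspike voltage returned to control by steady injection. Depolarization otherwise inactivates sodium channels and can cancel the threshold drop.
5. Align at least 50 spikes per condition by their peaks, average them, and take threshold at 10 V/s. Treat simulated spikes identically.
6. Include maximum sustained rate from the final 200 ms of increasing one-second steps, since it can decrease while spontaneous rate increases. Fit cells individually so that opposing changes do not cancel.

Remove the conductance only if verified toxin gives confidence intervals excluding effects that matter to your predictions. The four-week figure is weakly supported, so let your positive control overrule it.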